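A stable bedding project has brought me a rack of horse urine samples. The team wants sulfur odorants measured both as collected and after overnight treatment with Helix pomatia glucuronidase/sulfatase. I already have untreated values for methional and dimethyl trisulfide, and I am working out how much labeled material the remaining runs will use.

Neither molecule looks conjugatable, but I cannot budget on their staying constant. In human urine, this treatment raises both by an order of magnitude or more, enough to overrun a curve centered on untreated levels. That evidence is slim and horses may differ, so I will measure the rise myself. I will spike a few finished digests at ten to fifteen times the untreated amount, calibrate fivefold either side, and repeat until analyte and label are about equal. Those results will define a separate mixture for treated samples.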